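Single-cell Raman testing is meant to reveal antibiotic susceptibility from the light that bacteria scatter. Near the inhibitory dose, however, cells can shift in opposite directions or remain unchanged, and averaging them favors a false call of resistance.

Gelatin assays measure digestion by counting holes in a fluorescent coating. Holes far from cells, probably made by vesicle-borne protease, can change much more than those underneath, and a combined count understates this. Both summaries flatten an uneven response.

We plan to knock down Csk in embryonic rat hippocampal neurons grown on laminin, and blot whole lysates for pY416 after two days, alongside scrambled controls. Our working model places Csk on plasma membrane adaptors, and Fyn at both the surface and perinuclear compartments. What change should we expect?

This response may be uneven too, with membrane kinase changing like the distant holes and internal kinase resembling the unchanged bacteria. The blot could then wrongly suggest no activation.

In mouse cortical neurons, Csk knockdown can raise surface-associated pY416 while barely changing the lysate, probably through dilution. For rat hippocampal cells this is only a suspicion, so check it.

1. Biotinylate intact paired cultures with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench with 50 mM glycine.
2. Use 1% Triton with phosphatase inhibitors for lysis. SDS would break the associations needed to recover the kinases.
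3. Blot streptavidin pull-downs beside their inputs.
4. Compare pull-down to input pY416 ratios. Local activation should raise the ratio, whereas proportional increases in both signals would mean that lysates suffice.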